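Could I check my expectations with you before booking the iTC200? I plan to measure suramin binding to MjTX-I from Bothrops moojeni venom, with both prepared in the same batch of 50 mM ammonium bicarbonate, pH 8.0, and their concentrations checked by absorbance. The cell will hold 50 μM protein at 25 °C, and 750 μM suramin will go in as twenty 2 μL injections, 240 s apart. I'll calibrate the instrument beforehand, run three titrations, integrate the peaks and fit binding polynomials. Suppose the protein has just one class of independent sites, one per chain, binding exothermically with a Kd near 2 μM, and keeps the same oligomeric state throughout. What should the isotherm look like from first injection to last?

Let's follow a suramin molecule. It waits in the syringe at 750 μM, carrying six negative charges, then is diluted about a hundredfold into the roughly 200 μL cell. Each injection brings 1.5 nmol to a pool of 10 nmol of sites, advancing the molar ratio by about 0.15. Early arrivals should find a site within the mixing time and be at equilibrium well before 240 s have passed. Late arrivals mostly stay free.

Could dilution itself give a changing heat that we mistake for another binding event? Our molecule moves between matched buffers, and its salt adds only about 16 mM of ionic strength to roughly 50 mM. Even if some molecules stack in the syringe, they come apart on entering a cell where free suramin stays below roughly 120 μM. We therefore expect a small background that drifts smoothly. For an illustrative binding enthalpy of −5 to −10 kcal/mol, early peaks are roughly 7 to 15 μcal. Dilution heat would have to vary by a microcalorie or more to suggest a second phase, which is unlikely here. A suramin-into-buffer run lets us subtract it.

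The protein, meanwhile, sits for about 80 minutes in bicarbonate, which can lose CO₂ and ammonia. The filled, narrow-necked cell allows little escape, so with fresh, capped solutions it should see a nearly steady pH.

So we should draw a single sigmoid, with c = 50/2 = 25. The first three or four injections give large, similar exothermic heats, starting near 96% of the binding enthalpy per mole injected, although the very first may read low from diffusion at the tip. The heats fall steeply over injections five to nine, with the midpoint near injection seven, at about one suramin per chain. From about injection thirteen they lie close to the dilution background, ending at a ratio just above three. We expect no second step or sign reversal, and a one-site fit should suffice.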